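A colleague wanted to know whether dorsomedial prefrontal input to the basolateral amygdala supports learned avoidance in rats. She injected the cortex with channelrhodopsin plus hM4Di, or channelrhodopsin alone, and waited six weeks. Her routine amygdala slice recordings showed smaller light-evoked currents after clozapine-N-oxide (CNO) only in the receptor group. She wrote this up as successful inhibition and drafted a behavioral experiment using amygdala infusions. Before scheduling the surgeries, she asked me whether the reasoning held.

Her reading is right, and she should go ahead.

The design resembles one that does cause trouble. When the Gq-coupled receptor hM3Dq is used on terminals to strengthen a projection, it can instead suppress evoked transmission, so an intended activation becomes a partial inhibition. Support for that effect is limited and laboratories disagree, which is why anyone using terminal hM3Dq should measure the direction at their own synapse.

Her receptor is hM4Di. It couples to Gi/o, which ordinarily reduces transmitter release, and reducing release is her aim. Her recordings agree with that expectation, while her controls argue against an effect of CNO alone. She has no reason to change tools or reinterpret the smaller currents.

The remaining work follows the usual course.

1. She should report each cell's change as 100 × (CNO − baseline)/baseline, using matching time windows in both groups and noting which rat supplied each cell.
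2. She should prepare hM4Di and control rats with the same coordinates and expression time, and place cannulas over the basolateral amygdala.
3. After avoidance training, she should randomize each virus group to CNO or vehicle and infuse at a fixed time before testing. All four groups are needed to separate the manipulation from drug and expression effects.
4. She should score avoidance blind and measure locomotion, since an animal that moves less may also avoid less.
5. She should confirm expression and cannula positions, then test the interaction between virus and drug.

If avoidance falls specifically in hM4Di rats given CNO, without a motor change that explains it, she can conclude that this input contributes to the behavior. She should call the pathway inhibited, as her draft does, because some transmission usually remains. I recommended scheduling the surgeries as proposed.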